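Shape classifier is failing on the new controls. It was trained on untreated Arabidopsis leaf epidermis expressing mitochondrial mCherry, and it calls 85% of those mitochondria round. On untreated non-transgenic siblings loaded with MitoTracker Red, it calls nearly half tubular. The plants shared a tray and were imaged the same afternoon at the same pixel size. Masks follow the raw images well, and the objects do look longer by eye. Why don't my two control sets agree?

The likeliest cause is MitoTracker Red, which can make Arabidopsis mitochondria look larger and more elongated than a fluorescent protein does. Since the raw objects look longer, the classifier is probably reporting a real difference in the images, so don't retrain it yet.

The loading procedure can also alter morphology. Next is mCherry itself, because strong expression can round or cluster mitochondria, particularly with an outer membrane anchor. The labels may also reveal different outlines, with dim mCherry missing thin extensions that the dye picks up.

To separate them, image a mitochondrial GFP line, since Red overlaps mCherry. Compare it untreated, mock loaded, and stained with your usual Red dose and a quarter of it, scoring shape in the GFP channel with about five plants per group. With only your current plants, run the same treatments on the mCherry line using MitoTracker Green and stain the siblings too, though that can't clear Red.

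Elongation after mock loading implicates handling, while a further shift with dye implicates staining. In either case, try 50 nM for 15 minutes with gentle loading and prompt imaging, then retest, as no dose is reliably safe. If the genotypes still differ with the same dye, suspect the transgene and try a weaker expressing line. If the same organelles look longer in the dye channel, the labels show different outlines.

For the experiment itself, use one labelling method throughout, preferably unstained reporter plants. The dye can still reveal a strong change between identically stained groups, but don't take its tubular fraction as normal. Validate the classifier on hand-scored images with your chosen label, including plenty of tubules.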